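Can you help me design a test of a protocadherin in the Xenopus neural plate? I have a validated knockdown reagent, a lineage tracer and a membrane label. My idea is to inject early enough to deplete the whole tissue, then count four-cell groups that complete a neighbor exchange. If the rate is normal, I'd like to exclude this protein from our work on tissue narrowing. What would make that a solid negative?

The usual first move is to confirm thorough depletion and add embryos. That establishes whether exchange can finish with all cells depleted, but says nothing about depleted cells next to normal ones.

In the Drosophila pupal retina, the distinction is real. Cone cells rearrange nearly normally with Hibris reduced in all four, while reducing it only in those that separate blocks a sizeable minority of exchanges. The behavior is known for Hibris and its partner Roughest in that slow rearrangement, and may or may not carry over to a frog protocadherin.

To find out, make mosaics by delivering reagent and tracer to a subset of cells. For every group, log which cells carry tracer, including those around it. Classify groups by whether the depleted cells normally separate, come together or lie outside, and by whether one or both partners are affected. Analyze each class alone so that partial defects aren't diluted.

When untreated groups in the same tissue have finished, compare each mixed class's failure rate against groups depleted throughout, surroundings included. If any mixed class does worse, keep the protocadherin in your project.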